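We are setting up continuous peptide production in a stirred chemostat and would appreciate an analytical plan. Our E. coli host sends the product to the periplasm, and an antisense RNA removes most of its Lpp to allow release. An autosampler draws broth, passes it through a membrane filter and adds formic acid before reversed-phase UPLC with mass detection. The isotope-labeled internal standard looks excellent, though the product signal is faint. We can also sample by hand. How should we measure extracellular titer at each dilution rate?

Begin with manual samples and make Tricine SDS-PAGE your reference assay. Heavy Lpp depletion promotes shedding of outer membrane vesicles, which probably hold peptide inside. Your filter may remove them, and acid may not open those that pass. Nearly all the product could be lost before the detector, however sensitive it is. The labeled standard is added in free solution, so it cannot correct for this.

The supporting evidence is limited to one fusion peptide and host, with enclosure inferred. The following plan will show whether your chemostat is affected.

1. Draw broth upstream of the filter before induction and at early, middle and late stages, covering each dilution rate. Pellet the cells and keep the supernatant without acidification, filtration or ultracentrifugation.
2. Solubilize it by heating in SDS sample buffer. Separate several dilutions on a 10–20% Tricine gel, always alongside graded amounts of purified peptide. Use the uninduced sample to identify overlapping host proteins.
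3. Stain with Coomassie and read the undegraded product band against the standards, rejecting lanes outside their linear response.
4. Divide the band's mass in micrograms by the microliters of undiluted supernatant that the lane represents. This is the titer in g/L of supernatant. Scale it by the liquid volume fraction to express it per liter of broth.
5. Compare these values with automated readings taken at the same times. Rely on the instrument only if every stage agrees within replicate error. Where a distinct band has little corresponding signal, use the gel estimate and confirm any ambiguous band by immunoblot or mass spectrometry.
6. Repeat this validation for any new medium, vessel scale, antisense level or extraction procedure.

To explore a mismatch, blot for OmpA against a culture without knockdown and measure extracellular DNA. Raised OmpA with little lysis suggests vesicles, which electron microscopy can confirm.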